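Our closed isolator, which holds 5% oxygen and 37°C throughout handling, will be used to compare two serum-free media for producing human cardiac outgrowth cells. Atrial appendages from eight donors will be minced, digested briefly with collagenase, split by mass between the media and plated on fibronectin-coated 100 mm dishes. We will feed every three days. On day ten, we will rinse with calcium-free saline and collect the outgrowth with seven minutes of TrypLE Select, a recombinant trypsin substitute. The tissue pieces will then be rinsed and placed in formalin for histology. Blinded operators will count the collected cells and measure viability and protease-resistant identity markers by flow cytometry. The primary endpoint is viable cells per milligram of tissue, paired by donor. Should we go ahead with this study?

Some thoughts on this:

Viable cells per milligram is a fair endpoint only if the harvest treats both media alike, so I want to follow the cells through collection. Does working without serum cause trouble? Conventional explant harvests rely on serum to stop trypsin, and neither medium supplies it. TrypLE, however, is gentle enough to be stopped by dilution and washing. Residual enzyme might matter if the explants had to reattach and yield further harvests, but these pieces are rinsed and fixed. There is no later growth to impair.

Could seven minutes release cells more completely from one medium than the other? Both arms grow on fibronectin, the calcium-free rinse weakens cell contacts, and there is no serum to inhibit the enzyme. At a steady 37°C, seven minutes is an ordinary exposure for lifting adherent cells. It is also far too mild to digest collagen-rich tissue, so cells from inside the fragments should add little to the count. Surface protein cleavage could distort the flow results, but the chosen markers are protease resistant.

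Does the isolator change anything else? Warm handling speeds evaporation, but a 100 mm dish holds around ten milliliters, so brief opening should barely alter concentration. As for oxygen, 5% gives roughly a quarter of the driving pressure of room air, and fragment centers may be hypoxic. Yet outgrowth is a thin layer arising from the edges, and both arms experience the same atmosphere. The result will describe production at 5% oxygen, which is the intended condition.

Are eight donors enough? Yields vary widely between people, but splitting each appendage removes much of that variation, and many minced pieces average out local differences. Eight pairs give about 80% power for a difference of 1.2 standard deviations of the paired differences. That suits a search for a substantial production advantage, and blinding protects the counts.

None of these concerns looks likely to favor either medium artificially, and I would proceed with the study as written.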